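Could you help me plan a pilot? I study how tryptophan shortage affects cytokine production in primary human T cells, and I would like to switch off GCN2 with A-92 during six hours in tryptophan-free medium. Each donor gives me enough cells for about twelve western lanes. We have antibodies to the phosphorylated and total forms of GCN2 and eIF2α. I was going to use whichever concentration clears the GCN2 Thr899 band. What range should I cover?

Choose your dose by phospho-eIF2α (Ser51), and accept it even if Thr899 stays dark. A-92 can shut down substrate phosphorylation while sparing autophosphorylation, so trying to clear that band may take you to concentrations that provoke eIF2α phosphorylation themselves.

1. Use your twelve lanes for vehicle and 1.25, 2.5, 5, 10 and 20 µM, each in complete and tryptophan-free medium for six hours. The complete-medium lanes distinguish drug-induced stress from incomplete inhibition.
2. Blot for phospho-Ser51, total eIF2α and a loading control, then divide phosphorylated by total eIF2α.
3. Subtract the complete-medium vehicle ratio from each starved ratio. Divide each difference by the one for starved vehicle cells.
4. Take the smallest dose that gives nearly zero and leaves its complete-medium partner no higher than baseline.

Experience with this inhibitor varies among labs, so verify the choice in GCN2-deficient T cells, comparing both phosphorylation and cytokines. If your conditions also engage PERK, PKR or HRI, aim for the level in starved GCN2-deficient cells instead of baseline.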